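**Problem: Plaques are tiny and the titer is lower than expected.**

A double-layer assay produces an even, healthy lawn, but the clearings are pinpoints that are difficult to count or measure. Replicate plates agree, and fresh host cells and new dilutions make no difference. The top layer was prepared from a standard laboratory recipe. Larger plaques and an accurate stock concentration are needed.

**Likely cause:** The top layer may be too firm. Standard recipes containing 0.5–0.75% agar can shrink plaques and understate the titer severalfold. Replicates still agree because they all share the same bias.

Check which powder was used, too. Agarose looks like an improvement because it is purer and sets well when dilute. Yet at the same low percentage, its plaques can be half the width of those in agar, or less, and fewer appear. Its stronger gel probably slows the spread of phage, although that explanation is an inference.

**Remedy:**

1. Prepare top agar with 3 g of ordinary bacteriological agar per liter of broth (0.3%), and use base plates of 1.5% agar.
2. Prepare 0.2% and 0.5% versions as well. The supporting evidence is narrow, and your phage or layer thickness may behave differently. For a jumbo phage, with a genome over 200 kb, also include agarose at about 0.15%.
3. Pour duplicate plates of every version from one dilution series, using identical host density, overlay volume and incubation. Carry out three independent trials.
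4. Rest the plates on a level surface at about 20 °C for 30 minutes, giving the softest ones longer. If a layer could slip, incubate it with the lid on top.
5. Photograph each plate next to a ruler and measure plaques that are not touching.
6. Work out PFU/mL = plaques ÷ (mL plated × dilution). For example, 60 plaques from 0.1 mL of a 10⁻⁷ dilution would mean 6 × 10⁹ PFU/mL.
7. Compare log titers and locate the point where further softening brings no gain. This is your best recovery, though some infectious particles may still go undetected.
8. From that plateau, pick the softest layer that sets dependably without plaques merging. Usually 0.3% suits routine counting, while 0.2% with fewer plaques per plate suits work where size matters most.

**Prevention:** Write the chosen recipe into the protocol. Sizes and titers obtained in different overlays cannot be compared directly.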